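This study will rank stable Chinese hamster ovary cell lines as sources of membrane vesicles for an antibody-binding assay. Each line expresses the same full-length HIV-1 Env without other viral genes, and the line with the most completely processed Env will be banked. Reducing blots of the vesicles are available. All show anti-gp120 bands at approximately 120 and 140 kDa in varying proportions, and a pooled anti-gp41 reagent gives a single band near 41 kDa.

The 140 kDa species will provisionally be classed as uncleaved gp160. Its failure to stain with the pool will not count as evidence of cleavage, because such reagents can detect free gp41 without detecting precursor. Scoring both bands as gp120 would erase the differences being ranked.

The primary identity test will use 2F5 at 2 µg/ml against the membrane-proximal external region, once its epitope is confirmed in the construct. Parental-cell vesicles and comparably loaded gp160 will be the controls. Any specific upper-band staining without lower-band staining will support precursor. Blots that fail to detect control gp160 will be repeated.

Denatured, reduced samples will also undergo complete PNGase F digestion. Anti-gp120 products near 60 and 90 kDa will support a mixture, whereas convergence near 60 kDa will favor glycoforms. Preferential upper-band binding by GNA lectin at 2 µg/ml will be considered supportive only. These checks are required because the antibody discrepancy has not been established in this material.

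If precursor is supported, lines will be ranked by lower/(lower + upper), using only unsaturated, background-subtracted anti-gp120 intensities. Transfer, antibody binding and shedding make these values approximate.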